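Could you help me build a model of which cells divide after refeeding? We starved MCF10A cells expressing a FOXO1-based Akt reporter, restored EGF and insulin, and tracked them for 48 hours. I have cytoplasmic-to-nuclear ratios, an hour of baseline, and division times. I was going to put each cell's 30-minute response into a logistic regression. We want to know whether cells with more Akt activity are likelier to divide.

Change the predictor before you fit the model. In your conditions, the reporter is not specific for Akt until about an hour after refeeding. An association at 30 minutes could therefore reflect other signaling, even after baseline correction.

1. Validate a later window. Alongside unstimulated cells, refeed cells pretreated with vehicle, MK2206 or ipatasertib. Expect the drug-treated traces to climb briefly before falling. Divide each drug's median change from baseline by vehicle's, and accept times when both fractions remain near zero. Until then, use nothing before 90 minutes.

2. Look for a ceiling. Strong stimulation can compress differences between cells for four to eight hours, so your long recording is useful. A median over roughly 8.5 to 40 hours is a reasonable predictor.

3. End each dividing cell's trace about 75 minutes before its sharp mitotic drop, which reflects a change in shape.

4. Regress division on those medians. Repeat with a shorter common window ending before divisions begin, to check that unequal trace lengths do not explain the association.

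Expect substantial overlap between dividing and nondividing cells, even if higher sustained activity makes division likelier.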